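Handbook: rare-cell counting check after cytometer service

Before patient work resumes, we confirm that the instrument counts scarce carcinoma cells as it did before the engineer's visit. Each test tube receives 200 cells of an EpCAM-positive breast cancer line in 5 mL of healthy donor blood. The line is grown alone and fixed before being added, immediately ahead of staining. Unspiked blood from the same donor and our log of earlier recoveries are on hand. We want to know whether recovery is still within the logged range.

In patients, a CD45-negative gate can lose real tumor cells, because living cells can take up CD45 over hours spent among leukocyte vesicles. These test cells grew without leukocytes and were fixed before meeting blood, so they have had no such opportunity. Use the ordinary EpCAM-positive, CD45-negative gate.

1. Prepare three spiked tubes and one unspiked tube of equal volume. The replicates show handling variation, and the unspiked tube shows background.

2. Stain for EpCAM, CD45 and nuclei, using a nuclear dye that enters intact cells. CD45 alone separates white cells from this line, so a lineage cocktail is unnecessary. Omit the viability gate, which would reject the fixed cells.

3. Lyse the red cells and wash exactly as in earlier runs. Cells are lost during handling, and a change here could be mistaken for an instrument fault.

4. Run calibration beads and single-stain controls, because servicing can shift detector response. Set the EpCAM threshold with fully stained unspiked blood and a fluorescence-minus-one control, so that background is not counted as signal.

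5. Acquire each tube completely at the usual flow rate. With so few target cells, leftover sample lowers the count noticeably.

6. Gate scatter generously, then select nucleated singlets that are EpCAM-positive and CD45-negative. The wide scatter gate allows for the effects of fixation, while CD45 removes the donor's leukocytes.

7. Calculate percent recovery as 100 × (spiked count − unspiked count) / 200. Subtracting the blank prevents stray events from inflating the result.

8. Compare the mean with the logged range. If it falls inside, record a pass and return the instrument to use. Otherwise, check the stock count, staining and fluidics, and repeat, since any of these can shift recovery.

A pass shows that the cytometer counts these cells as it did before service. It does not measure recovery of tumor cells from patients.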